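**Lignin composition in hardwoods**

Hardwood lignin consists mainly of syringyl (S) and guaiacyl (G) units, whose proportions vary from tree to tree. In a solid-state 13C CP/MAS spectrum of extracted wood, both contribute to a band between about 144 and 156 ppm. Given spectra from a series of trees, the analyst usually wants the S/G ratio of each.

Fit every spectrum with one shared set of peak positions, widths and shapes, established on a representative sample, and let only amplitudes vary. Divide the S area at 153 ppm by the summed G areas at 148.5 and 146.5 ppm.

Removing G by subtracting a softwood spectrum gives roughly correct rankings, but it about halves the ratios and compresses their range, probably because softwood's 153 ppm shoulder removes true S intensity. The evidence is largely from poplar and varies between laboratories, so compare several of your samples with HSQC NMR.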